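A faint line on a rapid test strip invites the conclusion that little target is present. Yet when one antibody serves for both tagging and capture, too much tagging reagent can weaken the line, probably by masking the capture sites.

Likewise, poor yield in coupling a thiourea to a secondary amine need not mean that the amine is unreactive. The base tetramethylpiperidine diverts their reactive intermediate into side products. Both shortfalls can reflect a rival taking something shared.

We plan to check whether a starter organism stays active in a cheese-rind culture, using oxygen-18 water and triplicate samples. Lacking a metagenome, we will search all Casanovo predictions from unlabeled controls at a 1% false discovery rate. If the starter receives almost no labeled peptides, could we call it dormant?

This search also lets rivals seek one prize. A spectrum's assignment stands in for the capture site or intermediate, and wrong same-mass predictions for the excess reagent or base. They can outscore the starter's real peptides and survive decoy testing, so an active organism could appear dormant. Deleting those matches later restores nothing. Before interpreting an absence, remove the rivals, which can gain more correct peptides than it costs:

1. Keep only predictions scoring above 0.99.
2. Search again with cleavage disabled, at a 1% false discovery rate.
3. Repeat at several cutoffs, choosing the one with the most replicated labeled peptides matching plausible organisms.
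4. See which spectra move to the starter, and require three replicated labeled peptides to call it active. Otherwise, report activity as undetected.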